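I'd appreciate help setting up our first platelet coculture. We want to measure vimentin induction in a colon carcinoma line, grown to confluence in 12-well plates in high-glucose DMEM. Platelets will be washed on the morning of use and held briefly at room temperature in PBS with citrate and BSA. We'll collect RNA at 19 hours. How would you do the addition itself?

Most people fret about platelets deteriorating in storage, but yours will be fresh. I would look at the handover from a holding solution that restrains them to one that doesn't. When a restraint is lifted before a responsive agent reaches its destination, some of its activity may be wasted along the way.

Citrate keeps free calcium low, whereas DMEM supplies about 1.8 mM. Your platelets would probably begin activating before they settled, and you might report a feeble response from cells capable of much more.

To find out whether calcium is limiting your induction, give each well about 440 µL of fresh medium, add EGTA, and follow at once with platelets to 2 × 10⁷/mL. Centre a series on 2 mM EGTA, which takes 9.6 µL of 100 mM stock in a final 480 µL, and include 0, 1, 1.5, 2.5 and 3.5 mM. Matching the calcium can boost vimentin induction, yet exceeding 3 mM can all but erase it. This window rests on little data. Run buffer and TGF-β controls at each dose, and keep the best platelet condition that disturbs neither those controls nor attachment.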